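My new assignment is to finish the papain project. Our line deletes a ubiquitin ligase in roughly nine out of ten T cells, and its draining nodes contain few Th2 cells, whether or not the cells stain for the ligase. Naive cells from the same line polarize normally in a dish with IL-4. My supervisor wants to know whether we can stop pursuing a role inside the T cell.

I don't think we can stop yet. The dish supplies abundant IL-4, which might bypass whatever the ligase does in vivo. In the mouse, one competent cell in ten may be too few to get IL-4 feedback going, so even healthy cells could stall. Neither observation excludes an intrinsic role.

First I'll pull up papain-treated control mice. If our ligase-positive cells fall below theirs, I have no working internal control. That wouldn't prove IL-4 is the missing signal, which remains my best guess.

The real answer needs mixed chimeras. Using 1 − md, a mutant share of 0.5 and deletion of 0.9 give me 55% competent cells. Is that enough? I can't assume so, and I'll include control-only chimeras as a benchmark. A quarter share would give about 78% if I need it.

I'll mark both donors and the irradiated hosts with different CD45 combinations, give papain after eight full weeks, and pair the donors' GATA3+ IL-4+ percentages by recipient. If mutants stay low where wild-type cells flourish, the ligase is needed intrinsically.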